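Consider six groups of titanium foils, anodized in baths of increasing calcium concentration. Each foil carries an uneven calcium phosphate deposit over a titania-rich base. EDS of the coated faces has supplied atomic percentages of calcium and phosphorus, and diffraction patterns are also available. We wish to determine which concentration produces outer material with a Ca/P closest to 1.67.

Begin with the signal. Each element's counts sum contributions from all excited depths, weighted by X-ray generation and escape. Software converts those counts to composition by assuming a flat, homogeneous solid. Layering violates homogeneity, and roughness alters escape paths, plausibly suppressing the softer phosphorus X-rays more.

For coating i, write R(face, i) = R(section, i) + d(i). The offset d can reach about 0.5 and differs between coatings. Since tricalcium phosphate and hydroxyapatite lie only 0.17 apart, it can reverse a ranking, and no shared correction removes it.

We therefore need flatness and control of depth, which a polished perpendicular section supplies. Scan it from metal to mounting resin at 12 kV, placing the surface where calcium and phosphorus fall away. Let W be the outermost 2 µm, without voids or resin, narrowed as needed to exclude the base. For a coating near 1 µm thick, W is 0.5 µm. Then:

Ca/P = (mean Ca atomic percent in W) / (mean P atomic percent in W).

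Take the mean and spread of at least three separate scans per group. This argument does not prove absolute accuracy, so test the resulting order against diffraction.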